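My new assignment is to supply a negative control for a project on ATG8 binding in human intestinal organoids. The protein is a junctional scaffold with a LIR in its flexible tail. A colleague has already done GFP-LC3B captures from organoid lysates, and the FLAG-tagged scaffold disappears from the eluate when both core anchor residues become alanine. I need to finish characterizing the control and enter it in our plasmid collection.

I cannot write "nonbinding" on this tube yet. Two substitutions may remove LC3B while leaving most paralogs attached and the scaffold fully functional. I'll also cut out the core plus its downstream flank, about ten residues starting just before the aromatic one. Both constructs and wild type then go through captures with all three LC3s and all three GABARAPs, normalized to input and recovered bait. My control must lose most binding to each paralog the original binds. Evidence for such deletions is slim, so mine faces the same test, and the alanines win a tie.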